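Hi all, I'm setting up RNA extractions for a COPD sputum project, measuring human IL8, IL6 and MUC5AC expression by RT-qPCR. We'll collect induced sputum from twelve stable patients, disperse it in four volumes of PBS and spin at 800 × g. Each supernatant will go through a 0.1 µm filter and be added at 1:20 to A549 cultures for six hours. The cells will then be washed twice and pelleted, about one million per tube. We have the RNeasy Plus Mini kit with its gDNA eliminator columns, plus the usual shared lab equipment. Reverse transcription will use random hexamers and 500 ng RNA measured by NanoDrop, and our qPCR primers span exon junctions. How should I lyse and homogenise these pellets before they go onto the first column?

What reaches the tube is about a million washed A549 cells, well within the kit's capacity, so I only need something special if the sputum treatment leaves a problem behind.

Sputum brings mucus and extracellular DNA, which could clog a column. Here it is dispersed, spun, filtered, diluted twentyfold and then washed off twice, so little should remain. The cells may make more MUC5AC, but I wouldn't expect six hours of stimulation to turn the pellet into a mucus sample. Bacteria could call for bead beating if their RNA were wanted, and could inflate the NanoDrop reading if abundant, but the 0.1 µm filter should remove essentially all of them and the targets are human. Sputum RNases are also largely washed away, and guanidinium with a reducing agent handles the remainder. The dispersal uses only PBS, so there is no mucolytic to account for, and a little residual PBS matters only if it dilutes the lysis buffer.

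That leaves the cells' own genomic DNA, which makes the lysate viscous and needs shearing to pass evenly through the gDNA eliminator. A syringe and needle do this well. A QIAshredder would be equivalent, but it isn't in the kit and I see no reason to buy it. The eliminator and junction-spanning primers already cover DNA carryover adequately.

I'm confident the standard method is right here. I'd aspirate the last wash completely, flick the pellet loose and add 350 µl of Buffer RLT Plus containing 10 µl of β-mercaptoethanol per ml. I'd vortex until no clumps remain, pass the lysate five to ten times through a 20-gauge needle on an RNase-free syringe until it is no longer stringy, and load it straight onto the gDNA eliminator column.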